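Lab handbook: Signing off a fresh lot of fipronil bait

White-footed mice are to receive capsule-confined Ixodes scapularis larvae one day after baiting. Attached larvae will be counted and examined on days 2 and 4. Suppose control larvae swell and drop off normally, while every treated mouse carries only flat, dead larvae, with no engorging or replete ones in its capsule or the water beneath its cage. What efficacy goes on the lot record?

No treated mouse has an engorging or replete larva, which is the complete protection expected a day after baiting. Subtracting attachment counts exaggerates efficacy when protection is partial, because it overlooks larvae that finish feeding on treated hosts. Here, subtraction and recovery of replete larvae agree, so proceed with the ordinary calculation.

1. Record that the controls fed normally. This shows that the larvae were able to feed inside the capsules.
2. Record the absence of engorging and replete larvae for each treated mouse. The conclusion rests on this, and individual entries show that it holds for every animal.
3. Subtract day 4 attached larvae from day 2 attached larvae on the controls, and call the mean C. Completed feeding on treated mice, T, is zero, since flat, dead larvae have not finished a meal.
4. Calculate 100 × (C − T) / C. With T at zero, an undercount of C cannot alter the answer.
5. Enter 100% efficacy at one day after baiting on the lot record.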